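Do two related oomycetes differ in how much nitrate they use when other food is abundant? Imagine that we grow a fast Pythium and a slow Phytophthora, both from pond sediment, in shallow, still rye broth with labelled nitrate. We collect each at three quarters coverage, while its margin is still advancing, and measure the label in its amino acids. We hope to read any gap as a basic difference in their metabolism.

By then we may be comparing their responses to nitrogen shortage. In broth like this, expect about half the free amino acids to be gone at one fifth coverage, and almost all by the time the dish is mostly covered. Growth continues anyway, which makes the advancing margin misleading. Depletion can push Phytophthora toward nitrate while changing Pythium little, so treating them alike does not remove the problem.

Let the broth define the harvest. Keep its batch and depth fixed, and sample each species between 10% and 80% coverage. Remove hyphae and protein, measure free amino acids on an analyzer, and express them as a fraction of those in uninoculated broth. Pick a size that leaves roughly half or more. Watch the Pythium closely, because it can use up the remainder in a day.

Then assay every experimental dish, drop those outside a preset window, and confirm that both species had similar amounts left. Nobody should assume that half-depleted cultures are unaffected, as the evidence is thin. An earlier harvest lets you check.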